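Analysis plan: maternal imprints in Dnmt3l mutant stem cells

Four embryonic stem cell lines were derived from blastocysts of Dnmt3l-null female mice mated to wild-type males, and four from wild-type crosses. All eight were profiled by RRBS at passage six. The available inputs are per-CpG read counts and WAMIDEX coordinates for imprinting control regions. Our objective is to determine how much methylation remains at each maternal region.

Inspect gaps and 2 kb flanks before scoring any region or declaring it uncovered, because approximate catalogue boundaries can exclude nearly all its signal. We will plot every covered CpG, then merge or extend intervals only where adjoining sites consistently show roughly 50% methylation in wild type and severe mutant loss. Extensions will end where that pattern or coverage ends. All adequately covered CpGs shared across lines will be averaged under both original and revised boundaries. Since precedent is limited and selection can inflate loss, important revisions will require independent confirmation.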